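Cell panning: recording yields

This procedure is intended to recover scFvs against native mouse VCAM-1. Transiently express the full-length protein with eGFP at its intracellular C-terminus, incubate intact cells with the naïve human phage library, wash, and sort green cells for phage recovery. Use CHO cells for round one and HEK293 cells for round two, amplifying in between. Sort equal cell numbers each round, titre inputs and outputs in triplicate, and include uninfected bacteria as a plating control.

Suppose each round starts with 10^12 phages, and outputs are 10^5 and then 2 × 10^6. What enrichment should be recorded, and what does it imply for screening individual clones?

Recovery is 10^5/10^12, or 10^-7, in round one and 2 × 10^-6 in round two.

Sorting on fluorescence assumes that green cells display the target, which can fail for proteins whose folding or export is disturbed by a tag. VCAM-1 is a single-pass type I protein with an N-terminal signal peptide and independently folding extracellular domains. Cytoplasmic eGFP should leave these intact. Retention would have to be nearly complete to defeat selection, which is unlikely, and surface staining can readily confirm display.

Comparing yields also assumes similar capture conditions, as with a uniformly coated plastic surface. HEK293 and CHO cells may differ severalfold in expression and background binding, making the ratio approximate. However, switching hosts also disadvantages CHO-specific binders, so genuine enrichment is the likelier explanation for a rise this large.

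Record a 20-fold increase in recovery, noting the host change. This justifies screening individual round-two clones, but does not give the fraction that recognise VCAM-1. Test roughly one or two 96-well plates of clones against transfected and untransfected cells, sequence the specific binders, and add a third round if hits are scarce.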